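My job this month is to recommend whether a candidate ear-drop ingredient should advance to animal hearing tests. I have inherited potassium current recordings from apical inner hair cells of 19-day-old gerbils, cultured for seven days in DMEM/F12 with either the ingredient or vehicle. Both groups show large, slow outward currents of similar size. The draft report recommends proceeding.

I cannot count this agreement as reassurance. Although these cells stay recordable for at least eight days, ordinary medium costs them their fast BK current by about day 5. Its calcium closes the resting transducer channels that keep them mature. My controls probably had no BK left to lose.

I will check the current at 0.7–1 ms after stepping from −84 to −25 mV. I will also look for immature I_K1 on hyperpolarisation from −64 mV, expecting something approaching 100 pA.

Then I need a repeat at about 40 µM free calcium, using roughly 2.2 mM HEDTA and confirming the concentration. The larger resting transducer current should preserve more BK. Published support is slim, so I will compare week-old vehicle controls with fresh cells.

I will also include 50 µM d-tubocurarine in low calcium, which blocks transduction and should bring the loss back. If our ingredient does likewise, it may be acting indirectly through transduction. My recommendation will wait for that repeat, and it will not cover outer or basal hair cells.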